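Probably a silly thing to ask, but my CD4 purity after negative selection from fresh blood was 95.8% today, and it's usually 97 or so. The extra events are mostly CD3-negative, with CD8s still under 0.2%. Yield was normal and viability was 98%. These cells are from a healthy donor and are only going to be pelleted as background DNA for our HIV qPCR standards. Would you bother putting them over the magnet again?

No, I'd pellet them as they are. A purity of 95.8% is a good result for negative selection, and a point or so is ordinary variation between donors, preps and gates. The CD3-negative events are probably a few monocytes, B cells or NK cells, or some residual red cells and debris. Any nucleated cells among them contribute the same HIV-negative diploid DNA as your CD4s, so the qPCR won't know the difference. Unfractionated PBMCs are routinely used for this job, and another pass would only cost you time and cells.

Count them, wash once in PBS and divide them into tubes that suit your extraction kit, usually up to 5 million cells per spin column. Spin at about 400 g for five minutes, take off as much liquid as you can, and freeze the dry pellets at minus 80°C. A million cells contain roughly 6 to 6.5 micrograms of DNA, though you'll recover somewhat less.

When you make up the standards, keep the background DNA constant across the dilution series and close to the amount in your sample reactions, and include the usual background-only wells. If you have plenty, pool the extracts and freeze small aliquots, so that the same background lasts you through the whole study.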